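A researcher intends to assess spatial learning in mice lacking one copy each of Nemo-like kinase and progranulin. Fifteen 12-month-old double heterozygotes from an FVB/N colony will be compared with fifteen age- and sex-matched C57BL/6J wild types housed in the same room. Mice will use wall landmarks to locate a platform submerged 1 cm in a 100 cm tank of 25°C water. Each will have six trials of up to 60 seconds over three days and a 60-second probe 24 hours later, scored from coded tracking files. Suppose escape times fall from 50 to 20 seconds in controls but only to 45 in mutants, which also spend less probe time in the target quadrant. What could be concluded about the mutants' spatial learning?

My first question is whether both groups can see the wall landmarks. FVB/N mice are homozygous for the rd1 mutation in Pde6b, which destroys their rods within the first weeks of life, with cone loss following. They are also albino. Unless this colony has been bred to restore the functional allele, the mutants will be effectively blind to those cues at twelve months, while the C57BL/6J controls can see them.

Is that enough to explain the result? I think it easily is. A blind mouse can improve slightly by leaving the wall and searching more efficiently, which fits 50 seconds falling to 45, but it will show little preference for the target quadrant. Slower swimming could lengthen escape times too, though it would explain the probe result less well, and the tracking files can check it. Any retinal effect of reduced progranulin would be minor beside rd1.

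Even with vision intact, I could not separate the two mutations from all the other differences between these strains. Matching age, sex and room does not fix that.

So I could conclude nothing about the mutations' effect on spatial learning, because wild-type FVB/N mice would probably perform just as badly. I would genotype for rd1 and run a visible-platform test, then make the real comparison between littermates on a sighted background, ideally including both single heterozygotes. With the existing colony, I would use wild-type littermates and a memory task that does not depend on vision.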